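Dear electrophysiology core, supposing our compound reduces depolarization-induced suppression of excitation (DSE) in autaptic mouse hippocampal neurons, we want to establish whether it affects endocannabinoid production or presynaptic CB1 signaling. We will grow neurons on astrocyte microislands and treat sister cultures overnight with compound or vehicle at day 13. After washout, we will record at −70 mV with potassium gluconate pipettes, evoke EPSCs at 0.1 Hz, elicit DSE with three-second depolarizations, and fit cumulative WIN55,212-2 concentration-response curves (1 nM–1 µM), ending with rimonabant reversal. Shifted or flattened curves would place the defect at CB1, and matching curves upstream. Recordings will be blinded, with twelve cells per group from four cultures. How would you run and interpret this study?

Consider what a presynaptic CB1 receptor encounters in each half of this experiment. During DSE, calcium entry triggers production of 2-AG, which reaches the terminal and is cleared over tens of seconds. During the concentration-response curve, the receptor sits for many minutes in WIN55,212-2, a synthetic agonist that makes different binding contacts and escapes the enzymes that clear 2-AG. We are using the second exposure to infer what happened in the first.

That inference can fail because changes at CB1 can depend on the agonist. A retained allosteric compound, or a lasting change in receptor coupling, could weaken the response to 2-AG while largely sparing WIN, although results on such sparing differ between labs. Washout does not exclude either possibility after overnight treatment. We would then see reduced DSE with matching curves and wrongly blame production. Faster 2-AG breakdown could give the same pattern.

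Other concerns look smaller. Substantial receptor loss should shift or flatten a full curve, even if spare receptors preserve the maximum at first. WIN washes out poorly, but cumulative dosing after DSE accommodates that. Dialysis could run down the EPSC during a long recording, but rimonabant reversal helps distinguish this from receptor-mediated inhibition, and vehicle cells undergo the same wait. Stimulation at 0.1 Hz samples DSE coarsely but should reveal a clear reduction.

I would keep the design with one addition: measure 2-AG concentration-response curves in treated and vehicle cells that have not seen WIN, using brief applications of fresh solution after confirming the DSE deficit. Reduced sensitivity to both agonists would point to CB1 or its downstream release machinery. Reduced sensitivity to 2-AG alone would suggest an agonist-specific receptor effect or faster clearance. Normal responses to both would favor impaired 2-AG production or delivery. I am fairly confident that WIN alone leaves a real risk of placing the defect on the wrong side of the synapse.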